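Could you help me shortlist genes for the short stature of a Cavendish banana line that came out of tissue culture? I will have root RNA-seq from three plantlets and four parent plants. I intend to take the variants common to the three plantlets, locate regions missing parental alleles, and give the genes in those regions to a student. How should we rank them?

Fix the regions before ranking anything. A cultured banana line can be genetically mixed, as is established for one chromosome of one triploid line. Your intersection could drop a loss carried by roughly 90% of plants because one plantlet retains the alleles, and those genes would never reach your student.

Instead, map each plantlet's newly homozygous sites against the parents separately. Keep stretches covering neighboring genes, even from a single plantlet. Then genotype root DNA from about 50 plantlets, plus several organs from three plants to catch chimerism. Start your shortlist with confirmed, widespread losses.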